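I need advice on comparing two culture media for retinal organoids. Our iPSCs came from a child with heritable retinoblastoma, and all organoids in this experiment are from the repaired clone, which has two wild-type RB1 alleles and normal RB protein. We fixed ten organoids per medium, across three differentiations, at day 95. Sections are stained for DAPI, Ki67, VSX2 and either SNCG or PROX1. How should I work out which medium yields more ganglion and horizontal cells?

Count the slides you already have, using the same sampling rule for both media and with the labels hidden. Take evenly spaced sections through each organoid, since neuron density varies from region to region.

These markers become misleading when RB1 loss produces proliferating, tumor-like cone precursors that also express SNCG and PROX1. That situation calls for a cone marker in each counted cell. Your repaired clone has functional RB1, so that population is not expected and your panels can stay as they are.

Score SNCG-positive cell bodies as ganglion cells, matching each to a nucleus and expecting most to lie basally. Score strongly PROX1-positive, VSX2-negative cells in the developing inner nuclear layer as horizontal cells, with the usual caveat that some amacrine cells express PROX1. Cells carrying both VSX2 and Ki67 belong in the progenitor tally.

Report each neuron type per organoid and as a fraction of nuclei. Then compare the media with differentiation batch included in the analysis, treating sections as subsamples of their organoid.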